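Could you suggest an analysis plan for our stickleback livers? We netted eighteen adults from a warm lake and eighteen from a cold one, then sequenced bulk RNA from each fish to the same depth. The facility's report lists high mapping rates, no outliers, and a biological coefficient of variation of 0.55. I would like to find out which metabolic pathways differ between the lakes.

A quick preranked analysis would overstate significance by ignoring correlation between genes. That risk is worth considering when replicates are nearly identical, since low dispersion lets abundant genes score extremely and mislead sample-permuting GSEA. Your dispersion is 0.55², about 0.3, where that problem is negligible.

Run standard GSEA. Normalize by median of ratios, score genes with (μ1 − μ2)/(σ1 + σ2), and shuffle the lake labels 1,000 times, which keeps correlations intact. Eighteen fish per lake is ample. Interpret the false discovery rates as you normally would.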